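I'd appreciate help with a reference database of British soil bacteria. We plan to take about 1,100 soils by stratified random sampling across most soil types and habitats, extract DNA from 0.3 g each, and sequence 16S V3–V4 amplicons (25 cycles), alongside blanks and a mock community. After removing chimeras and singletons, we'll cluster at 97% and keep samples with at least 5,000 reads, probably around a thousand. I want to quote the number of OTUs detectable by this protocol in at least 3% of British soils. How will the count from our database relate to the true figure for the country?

If your count proved wrong despite clean blanks and a good mock community, I would look first at field sampling, which neither can check. A thousand small samples will certainly miss many rare taxa, but those fall outside your definition. An OTU detectable in 3% of soils should appear about 30 times, and its chance of never appearing is roughly one in ten trillion. Singleton removal won't affect it, and limited extraction and read depth are part of “detectable by this protocol”.

Borderline OTUs will cross the cutoff both ways, since prevalence near 3% has a standard error of about 0.5 percentage points. More usually lie just below it than above, giving a slight net overcount, roughly a few percent at most.

Uneven habitat representation could also shift prevalences, but broad stratified sampling should limit this. Weight strata by area if sampled disproportionately, and check that discarded samples aren't concentrated in one soil type.

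Your count should therefore closely estimate the national figure, probably within several percent. Count the OTUs present in at least 3% of retained soils, state the sequencing depth and clustering method, and quote that number without extrapolating for unseen taxa.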